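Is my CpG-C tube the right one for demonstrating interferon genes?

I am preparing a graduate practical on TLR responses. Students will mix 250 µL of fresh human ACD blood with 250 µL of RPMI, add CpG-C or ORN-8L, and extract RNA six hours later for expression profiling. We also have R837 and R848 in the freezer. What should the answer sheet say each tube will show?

The usual answer reasons from the receptor or from PBMC behavior and assigns interferon to CpG-C, but that overlooks what the ligand is made of and what surrounds the cells. In your blood mixture, expect both oligonucleotides, CpG-C and ORN-8L, to switch on chiefly IL-1/NF-κB genes. Interferon genes may not move at all.

For the interferon demonstration, thaw R837 or R848. These small molecules produce that signature in the same assay, with R848 also driving inflammation. To show TLR9-driven interferon, give the class PBMCs.

Have students compare each tube with untreated blood from its donor. They should calculate what percentage of an inflammatory set (IL1B, IL1A, IL6, TNF, CCL3, NFKBIA) rises at least twofold, then repeat for an interferon set (IFIT1, ISG15, MX1, RSAD2).

Rehearse before printing the answers, since experience differs among labs and the mechanism is unproven. Try a range of endotoxin-free oligonucleotide doses on blood and PBMCs from the same people. Include R848 to verify interferon production and recombinant IFN-α to verify the response to it.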